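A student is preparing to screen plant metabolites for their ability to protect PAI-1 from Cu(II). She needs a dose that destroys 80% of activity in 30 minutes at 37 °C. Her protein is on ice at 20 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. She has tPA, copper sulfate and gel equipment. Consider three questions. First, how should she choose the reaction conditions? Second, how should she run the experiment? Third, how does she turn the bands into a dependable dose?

**1. How should she choose the conditions?** The usual approach is to keep the storage buffer throughout, because PAI-1 spontaneously becomes latent. Its flaw is that the stabilising salt also suppresses inactivation by copper. The 30-minute midpoint is around 150 µM total copper in 100 mM ammonium sulfate, but beyond 1000 µM in 250 mM. She could therefore miss her target across the whole titration. She should keep high salt for the cold hold and drop to 100 mM for the challenge. This matters more than any other choice.

**2. How should she run it?** Immediately before use, she mixes 10 µL of stock, 10 µL of storage buffer and 30 µL of 17 mM MOPS containing copper. This gives 4 µM PAI-1 in 50 mM MOPS and 100 mM ammonium sulfate. Any salt arriving with the metabolites must be counted too. Copper acidifies the solutions, so she adjusts them beforehand to give pH 7.4 at 37 °C.

She tests zero and 5–1000 µM final CuSO₄ for exactly 30 minutes at 37 °C, with a parallel pilot series at 250 mM salt. She then adds equimolar tPA and quantifies the complex by non-reducing SDS-PAGE.

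**3. How does she obtain the dose?** She subtracts background and calculates:

Fraction remaining = complex intensity with copper ÷ complex intensity without copper.

The control must share the sample's buffer and incubation, since about a quarter of the activity disappears even without copper. She plots the fraction against log copper concentration and interpolates at 0.20, expecting a dose above 150 µM. If the curve is flat, she checks the final salt before raising the copper.

The quoted midpoints rest on limited data, so her pilot must confirm that dilution restores sensitivity. Finally, she verifies the dose after the full cold hold, at her screening protein concentration, and keeps the timing fixed thereafter.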